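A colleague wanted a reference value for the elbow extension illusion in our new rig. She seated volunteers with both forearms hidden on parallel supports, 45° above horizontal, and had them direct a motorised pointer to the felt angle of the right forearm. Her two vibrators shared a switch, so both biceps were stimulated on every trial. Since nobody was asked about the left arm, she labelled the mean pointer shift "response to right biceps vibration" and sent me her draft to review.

That value probably underestimates the response to right biceps vibration alone. Pointing to one arm does not isolate its position sense. With parallel forearms, vibrating the other biceps removes about 2–3°, roughly a fifth of the illusion, probably because the brain partly uses the difference between the arms' spindle signals. Turning the other forearm outward largely removes this influence. I recommended a repeat along these lines.

1. Give each vibrator its own switch. Test with the left forearm parallel and with it rotated outward about 90° at the same elevation.

2. In each posture, run trials with left vibration on and off, always vibrating the right. Randomise at least three repeats of all four conditions.

3. Begin each trial with a three-second contraction of both arms' flexors, at the test angle and 30–50% effort, to standardise spindle history. Record a baseline judgement, vibrate at 70–80 Hz and about 1 mm for 30 seconds, and record another with vibration running.

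4. Rest until baselines recover, since most of the illusion can remain half a minute after switching off.

5. Subtract the vibrated angle from baseline to get each illusion. For each person and posture, subtract the two-arm illusion from the one-arm illusion. Test whether this reduction is greater with parallel arms using the repeated-measures posture-by-vibration interaction. Recruit enough people to detect 2°, given pilot variability in these paired differences.

6. Have volunteers judge the vibrated left arm in both postures. Similar illusions suggest that rotation has not merely weakened the stimulus.

7. As a cross-check, vibrate both parallel arms, take a judgement, then stop or continue left vibration for 30 seconds and ask again. Stopping should give about 3° more extension than continuing, which controls for drift.

These sizes rest on limited evidence from young men's right arms, so she should report her own estimates, taking her reference value from the right-only trials.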